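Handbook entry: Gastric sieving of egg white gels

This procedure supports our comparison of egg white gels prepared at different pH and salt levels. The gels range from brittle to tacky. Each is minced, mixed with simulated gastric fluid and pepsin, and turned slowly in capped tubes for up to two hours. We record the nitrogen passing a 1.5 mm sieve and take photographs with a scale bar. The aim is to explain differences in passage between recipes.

Tackiness matters here because slow turning may leave fragments stuck together, and a sieve retains whole clumps. Sticky pH 3 whey mince can behave this way even when equally fine pH 5 mince passes. Dispersed or undigested samples understate that size, so step 3 matters most.

1. Photograph fresh mince both undiluted and dispersed, to record its starting state.
2. Allocate separate imaging and sieving tubes to every time point, so that handling for one measurement cannot alter the other.
3. Pour the imaging tube gently into a wide dish and photograph it immediately in its own fluid. Never dilute, stain, rinse or brush it first, as this can break clumps. Tilt the dish to identify pieces that move together.
4. Turn watershed splitting off, so that each clump stays one object. Calculate d = 2√(area/π) and report the share of total area in objects above 1.5 mm.
5. Dilute, disperse and rephotograph that material. An intact to dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, suggests clumping. Include a nonsticky gel to estimate chance overlap.
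6. Sieve the second tube and photograph the residue before rinsing. Keep rinses minimal and identical, and test whether extra rinsing raises passage. Residue that disperses into pieces below 1.5 mm points to clumping.
7. Calculate percentage passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, because evaporation inflates the result.
8. Follow free amino groups to help separate proteolysis from clumps coming apart. Log pH, because gels set at higher pH can raise it and suppress pepsin.

Expect clumping to matter less for crumbly gels, elastic fragments already larger than the openings, or more forceful mixing. Paired imaging has not been validated, so compare it with passage on a few tubes before adopting it.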